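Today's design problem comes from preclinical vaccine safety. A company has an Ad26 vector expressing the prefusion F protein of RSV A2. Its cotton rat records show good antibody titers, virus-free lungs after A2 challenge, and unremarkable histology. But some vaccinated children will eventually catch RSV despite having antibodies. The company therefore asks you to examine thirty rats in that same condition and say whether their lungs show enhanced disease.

Many of you will suggest less vaccine and more A2. Unfortunately, as you dilute this vaccine, rats go almost directly from protected to seronegative. Ten times more virus hardly changes that, and it tends to worsen alveolitis across your groups. What opens a gap between responding and being protected is a weak response meeting the other subgroup.

So first, choose RSV B Wash 18537, keeping the inoculum at 10⁵ pfu. Challenge on day 49 and take lungs on day 54.

Second, vaccinate at the edge of seroconversion, from 2×10⁵ to 6×10⁵ particles, leaning low. Underline this, because by a million particles cross-protection removes nearly all your breakthrough.

Third, run a pilot with doses two- to threefold apart, seeking antibodies in about three quarters of the rats. My numbers apply to one vaccine and one B strain in adults, so yours may differ. Then divide thirty by the share that are both seropositive and infected. If half qualify, you need sixty and a cushion.

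Fourth, sort the animals, accepting either binding or neutralizing antibodies before challenge. You will have infected rats without antibodies, infected rats with antibodies, and protected rats with antibodies. Mix them and you may miss a small increase in that middle group.

Fifth, show that formalin-inactivated vaccine gives significantly more alveolitis than either mock vaccination or previous infection. Then test each subgroup against all three.

What if the company insists on A2? Add RT-qPCR for lung NS1, normalized to beta-actin, and draw your line ten standard deviations above the geometric mean of mock-challenged animals. See that the signal agrees with nasal titers, and give it its own table, because finding RNA does not prove infectious virus.

Finally, keep some fully protective doses, since protein vaccines teach us that culture-negative lungs can still be damaged. And however good your rats look, you have not excluded a risk to babies.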